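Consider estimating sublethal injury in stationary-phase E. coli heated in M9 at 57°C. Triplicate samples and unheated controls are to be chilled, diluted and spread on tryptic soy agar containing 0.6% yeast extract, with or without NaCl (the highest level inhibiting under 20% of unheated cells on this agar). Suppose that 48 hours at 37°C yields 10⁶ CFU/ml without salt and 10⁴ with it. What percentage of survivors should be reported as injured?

Differential salt plating was developed for vegetative food-borne bacteria stressed by treatments such as heating and recovered on rich agar. It relies on healthy cells tolerating the salt, damaged cells failing on it, and the plain medium supporting repair. Stationary-phase E. coli on tryptic soy agar with yeast extract fits these assumptions well.

Rich agar does supply osmoprotectants such as betaine, which could help some injured cells grow on salt and lower the estimate. However, the salt level was calibrated on this same agar, so their benefit to healthy cells is already built into the challenge. Moreover, only 1% of survivors grew on salt, so even if every one were a rescued injured cell, the estimate would rise by just one percentage point.

Salt also inhibits some uninjured cells. At the maximum allowance of 20%, the uninjured count would be 1.25 × 10⁴ CFU/ml, giving 98.75% injury, a negligible change.

The injured fraction is therefore (10⁶ − 10⁴)/10⁶, and about 99% of survivors should be reported as sublethally injured. This is a 2-log difference, with injury defined as failure to form colonies at the stated NaCl concentration on this agar.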